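Read hastily, an ordinary antibody assay for the blood protein ANGPTL3 exaggerates how much can inhibit endothelial lipase. Inhibition requires three chains joined together, but the assay also counts single chains, which seem to predominate in serum.

Similarly, a pellet spun from detergent-treated mitochondria can exaggerate protein aggregation, because it includes material that sonication would disperse, possibly loose assemblies or incompletely dissolved membranes. Each measurement is named after only one of its contributors.

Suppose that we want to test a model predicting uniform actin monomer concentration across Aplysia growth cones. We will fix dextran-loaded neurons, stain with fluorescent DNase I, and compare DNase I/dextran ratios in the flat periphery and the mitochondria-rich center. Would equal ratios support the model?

Here too, everything detected is credited to one species, so each region gains whatever else the probe binds there. DNase I labels filament pointed ends and mitochondria, the counterparts of the single chains and dispersible material. Limited evidence from these cones puts the largest extra signal centrally. Equal ratios would therefore probably conceal peripheral enrichment and lend the model false support.

Measure the non-extractable signal before judging. Permeabilize living sister cells for 3–5 minutes with 1% Triton X-100 in stabilizing buffer containing phalloidin and taxol, then wash, fix and stain identically. For each region, divide their mean DNase I intensity by that of cells fixed first, and report both residual fractions beside the ratios.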